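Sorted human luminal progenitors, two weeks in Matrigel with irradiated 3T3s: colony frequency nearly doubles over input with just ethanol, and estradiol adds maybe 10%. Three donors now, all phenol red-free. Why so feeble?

My best bet is the feeders. Irradiated 3T3s can raise progenitor frequency by themselves, leaving estradiol little to add. Seed progenitors alone, 50,000 on 50 µL Matrigel per well of a 96-well plate, where they can persist without feeders. After a week, withdraw any pituitary extract and give vehicle or 10 nM estradiol for another week. Keep feeders for the colony assay. Results vary between labs, so run feeder-containing gels alongside at equal epithelial density and check survival. EGF can also mask estrogen's paracrine signals, so try usual, one-tenth and zero EGF.

Next, you may have few responsive cells. Stain for ER at days zero, three and fourteen. Measure PGR, GREB1, H19 and ESR1 after 24 hours of estradiol, and ideally seven days. PGR usually rises, but flat PGR alone doesn't exclude a response. If ER is scarce, add back labeled mature luminal cells, or fall back on tissue microstructures, which preserve hormone responses better.

Third, the control may already be estrogenic, because steroids remain in serum, pituitary extract and possibly Matrigel. Use charcoal-stripped serum or defined supplements, and keep ethanol at or below 0.1%.

Add 500 nM fulvestrant, alone and with estradiol, to that transcript assay. Suppression below vehicle suggests background ER activity, induction by estradiol without extra colonies suggests masking, and no movement across the panel suggests absent ER signaling. Include MCF7 cells to check your estradiol stock.

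Also multiply colony frequency by total cells recovered, since frequency alone misses an expansion of all cells together. If ER responds and yield stays flat in lean, feeder-free cultures, the effect may really be small.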